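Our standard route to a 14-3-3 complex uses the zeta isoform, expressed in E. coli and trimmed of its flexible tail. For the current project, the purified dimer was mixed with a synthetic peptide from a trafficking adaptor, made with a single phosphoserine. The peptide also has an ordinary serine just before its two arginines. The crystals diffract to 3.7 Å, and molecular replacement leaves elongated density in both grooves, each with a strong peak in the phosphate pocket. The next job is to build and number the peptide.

Build this complex in the usual way. Extra work on the assignment is needed when a peptide is fused to 14-3-3 and phosphorylated by co-expressed protein kinase A, because a linker serine may then gain a phosphate and bind backwards. Here the peptide was synthesized with one phosphate at a defined position. Its other serine carries none, so there is no rival phosphoresidue and no tether to trace.

1. Inspect the maps calculated before any peptide was added. The pocket peak should join the elongated density, since an isolated peak could be sulfate.

2. Superpose a known 14-3-3 phosphopeptide complex and use its peptide as a guide. The conventional direction is the sound starting point for this material.

3. Place the phosphoserine in the pocket and number outward from it. The synthesis fixes its identity even where side chains are invisible.

4. Build only the residues that have density, because peptide ends are often disordered.

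5. Refine with restraints suited to 3.7 Å, and check an omit map for each groove to confirm that the data support the model.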